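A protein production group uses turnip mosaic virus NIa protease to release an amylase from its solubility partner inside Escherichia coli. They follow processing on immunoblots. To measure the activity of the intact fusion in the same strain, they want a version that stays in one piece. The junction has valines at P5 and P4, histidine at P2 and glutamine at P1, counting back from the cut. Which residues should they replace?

Begin with how a product band arises. The protease cuts wherever an accessible stretch fits its binding groove. It strongly prefers valine at P4 and a small residue at P1′, just after the cut, and occasionally tolerates a P1 other than glutamine.

Now replace the glutamine with alanine. The original fit worsens, but one residue upstream, the P5 valine becomes P4, histidine becomes P1, and the new alanine becomes P1′. The usual mutation may therefore create a site whose products look identical on a blot.

The design follows from this. Write out the mutant from P8 to P3′ and slide the cut one and two residues each way. Flag shifted registers with valine at P4 and alanine, serine, glycine or threonine at P1′. Here the upstream register qualifies, so change both P2 and P1 to alanine, removing the histidine it would cut after, and scan again.

This escape is inferred from limited evidence. Compare wild-type, single and double versions, tagged at both ends, with active and inactive protease, and accept only one that yields no fragments.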